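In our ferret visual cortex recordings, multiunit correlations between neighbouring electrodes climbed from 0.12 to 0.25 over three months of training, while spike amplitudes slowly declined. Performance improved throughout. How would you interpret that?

My first interpretation would be a change in what the electrodes record. As spikes shrink, through gliosis, neuronal loss or electrode ageing, threshold crossings contain proportionally more distant activity and common noise, both of which neighbours share. Performance and electrode age both increase with time, so their parallel course is weak evidence for learning.

I'd work through the possibilities in this order:

- Declining signal quality predicts that the pairs losing most amplitude gain most correlation. Re-extract all sessions with the same referencing and threshold rule, then compare early and late pairs matched for amplitude and event rate. A growing, submillisecond peak at zero lag in the cross-correlograms points to shared spikes, background voltage or artifacts, which you should remove before counting. Median referencing removes only the array-wide signal, so if the peak persists across many pairs, try whitening the voltages across channels before thresholding, using a covariance estimated with spikes excluded. Check that the peak shrinks while rates and waveforms hold.
- Behaviour may have changed, since trained ferrets move, lick and anticipate reward differently. This tends to raise correlations between distant electrodes too. Use a fixed window before the response, and match trials for movement and pupil size if you have video.
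- The stimulus mix or slow drift may be inflating the estimate, especially if difficulty or session length changed. Z-score counts within each stimulus condition and remove slow trends within sessions.
- Learning may contribute, although training has often been reported to lower noise correlations. It becomes credible if the rise survives these controls and is specific to the trained stimuli or to task engagement.

Start by plotting each pair's change in correlation against its change in amplitude. If stable pairs stay near 0.12, you largely have your answer. As a further check, add noise to early raw recordings to match the late signal-to-noise ratio, preserving the late noise covariance between channels, and see whether you approach 0.25.

If the animals are still running, add passive blocks with trained and untrained stimuli, giving you a comparison at the same electrode age. Otherwise, fall back on well-isolated units, or report the increase as confounded with recording quality.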